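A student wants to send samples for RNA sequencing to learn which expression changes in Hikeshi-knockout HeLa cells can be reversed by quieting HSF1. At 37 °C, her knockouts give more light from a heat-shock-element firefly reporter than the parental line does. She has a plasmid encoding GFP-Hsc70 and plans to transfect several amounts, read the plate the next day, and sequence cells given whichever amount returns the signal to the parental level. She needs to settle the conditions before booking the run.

**Question 1. Is her titration likely to give her a suitable dose?**

No. She should expect the wells to get brighter. HSF1 is mostly nuclear, and without the import carrier Hikeshi, added Hsc70 stays mostly cytoplasmic even when abundant. There it meets firefly luciferase, an unstable client. Since light is roughly proportional to synthesis rate multiplied by active enzyme lifetime, protecting the enzyme could raise the signal while HSF1 carries on as before.

**Question 2. What should she set up instead?**

The essential change is to give Hsc70 a classical nuclear localization signal, so that importin-α/β carries it in. She should titrate this construct, expecting light to fall with dose, and restore Hikeshi separately as an independent rescue. Matched untargeted and export-tagged Hsc70 serve as compartment controls, and all three versions should be imaged.

To measure effects on the enzyme, she should express cytoplasmic or nuclear luciferase constitutively, with and without added chaperone, and give half the wells 25 μg/ml cycloheximide for two hours. Retention is treated luminescence divided by untreated luminescence. At each dose she should also divide reporter light by light from parallel wells constitutively expressing the same luciferase variant, because another luciferase may depend differently on chaperones.

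**Question 3. Which samples are ready for sequencing?**

She should choose a condition that lowers both light and HSPA1A, DNAJB1 and HSPH1 transcripts by qPCR, after confirming by knockdown that these depend on HSF1. Brighter wells with better retention and unchanged transcripts suggest enzyme stabilization, whereas rising transcripts suggest real activation. Neither provides the repressed sample she needs.

These checks matter because stabilization remains an untested explanation, and evidence for the rise is limited to GFP fusions in one knockout cell type, read after a day. It may not hold with normal import, heat shock or other reporter enzymes.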